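Gel shifts with point mutants are meant to reveal each domain's contribution to RNA binding. In the protein TRBP, however, disabling one domain yields larger complexes, possibly because the unoccupied domains stick together, which spoils the comparison.

Similarly, starvation and inhibitors both silence the kinase mTORC1 in HeLa cells, but the drugs strand it on lysosomes, possibly excluding proteins that starvation recruits. In each case, something switched off is still there to interact.

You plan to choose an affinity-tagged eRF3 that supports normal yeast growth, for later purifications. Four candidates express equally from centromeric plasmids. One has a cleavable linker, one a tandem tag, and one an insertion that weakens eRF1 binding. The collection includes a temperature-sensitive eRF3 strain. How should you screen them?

That strain offers inactivation, which need not mean removal. Idle protein can occupy partners, so leftover eRF3 may keep eRF1 from the insertion construct, and you would discard a usable tag. In self-assembling proteins, leftovers can also conceal defects. Results differ between labs, so check both possibilities:

1. Put every candidate, wild type and empty vector into both that strain and one with doxycycline-repressible eRF3.
2. Confirm depletion with a blot that resolves native from tagged protein.
3. Compare growth at matched temperatures, including the restrictive one. Suspect competition if only the weak binder recovers on depletion.
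4. Choose by growth and stop-codon read-through in depleted cells, even for tags that passed in the other host.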